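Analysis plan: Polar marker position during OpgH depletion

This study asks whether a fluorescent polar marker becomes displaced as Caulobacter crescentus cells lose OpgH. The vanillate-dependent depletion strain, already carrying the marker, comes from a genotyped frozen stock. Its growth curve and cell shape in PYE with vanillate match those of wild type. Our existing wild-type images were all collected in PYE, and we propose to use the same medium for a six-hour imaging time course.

Choice of medium. We will use PYE as proposed. The medium becomes a hazard when an OpgH depletion strain is being made or is receiving another construct. Those steps can fail in PYE despite induction and should be done in M2G with inducer. Our strain already contains everything the study needs, so no transformation or selection will take place. Its normal induced growth is the relevant evidence for this use, and PYE keeps the images comparable with our reference set.

Procedure and analysis.

1. On three separate days, we will start a culture from a fresh colony and grow it to exponential phase at 30°C in PYE with 0.5 mM vanillate.
2. We will wash the cells three times and divide them between PYE with and without vanillate. Thorough washing matters most, since carried-over inducer delays depletion. Both halves will be diluted as needed to stay exponential.
3. We will spot dilutions of each starting culture on plates with and without inducer. Any culture that has lost its dependence will be excluded and reported.
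4. We will collect phase-contrast and fluorescence images hourly at fixed settings, aiming for 200 cells per sample. Bulging near the stalked pole is expected at around five hours without vanillate, while induced cells should keep their shape.
5. With sample labels hidden, we will measure each cell's maximum width and score whether it has a polar focus, using one threshold set beforehand on the reference images.
6. The primary outcome will be the fraction of depleted cells with a polar focus minus the corresponding induced fraction at five hours. We will report each day's difference, their mean and a 95% t interval, treating the culture as the replicate.
7. We will plot localization and width against time to describe which changes first, interpreting late samples cautiously because depletion is ultimately lethal.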